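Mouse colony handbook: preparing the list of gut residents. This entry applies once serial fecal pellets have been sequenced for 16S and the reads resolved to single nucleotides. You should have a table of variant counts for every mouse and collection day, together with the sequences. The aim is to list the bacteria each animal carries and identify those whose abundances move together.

Separate species can keep a constant read ratio, while gene copies from one cell can show a wandering ratio as strains turn over.

1. Use correlation only to pick candidates, because either origin produces it.
2. Classify both sequences and search whole genomes of both taxa, because single-sequence references hide divergent copies.
3. Combine tight partners found exactly at separate loci in one genome, since they can share a cell.
4. Separate partners that match only their own, different taxa, whatever their ratio.
5. Leave other close pairs undecided, because assemblies often collapse copies.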